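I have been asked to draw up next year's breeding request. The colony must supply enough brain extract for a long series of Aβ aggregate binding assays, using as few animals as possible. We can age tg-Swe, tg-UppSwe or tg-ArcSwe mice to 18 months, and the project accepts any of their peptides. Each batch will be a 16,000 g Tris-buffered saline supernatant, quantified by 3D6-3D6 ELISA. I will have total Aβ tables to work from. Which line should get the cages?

My animal count depends on usable signal per brain, and those tables would steer me wrong. At this age tg-UppSwe is much poorer in total Aβ, yet it outyields both other lines in our fraction and assay. That advantage reverses at 100,000 g and is not established for younger mice, so I will hold the spin and age fixed. I will assay a few brains, divide the project's requirement by the yield per brain, and add a margin for variation between animals. The cages go to tg-UppSwe.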